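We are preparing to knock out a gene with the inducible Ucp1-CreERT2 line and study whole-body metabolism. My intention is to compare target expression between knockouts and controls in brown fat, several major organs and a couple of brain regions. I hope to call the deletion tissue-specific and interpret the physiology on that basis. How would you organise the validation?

An expression panel speaks only for the tissues on it. Yours may well skip the choroid plexus, where a minority of cells can turn red in Ucp1-CreERT2 mice carrying Ai9. Begin with that reporter cross, under your own induction conditions, and search throughout the body. State each additional site whenever you describe specificity. It remains uncertain whether red plexus cells also lose a floxed gene. Before tracing the physiology to brown fat, therefore, test that tissue for your deleted allele by genomic PCR, and report the outcome together with the fluorescence.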